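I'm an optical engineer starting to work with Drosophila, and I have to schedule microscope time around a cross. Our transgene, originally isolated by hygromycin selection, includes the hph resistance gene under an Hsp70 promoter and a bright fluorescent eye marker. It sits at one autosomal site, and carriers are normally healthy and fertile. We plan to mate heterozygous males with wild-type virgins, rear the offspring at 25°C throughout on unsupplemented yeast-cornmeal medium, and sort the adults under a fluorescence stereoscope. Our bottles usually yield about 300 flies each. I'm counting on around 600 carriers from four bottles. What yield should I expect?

Where does the figure of 600 come from? A heterozygous father passes a single autosomal insertion to half his offspring. Four bottles give about 1,200 flies. The arithmetic holds if carriers survive as well as their siblings and can be recognised.

Does the resistance gene change survival here? I see no reason that it should. The food contains no hygromycin, so nothing selects against noncarriers. The Hsp70 promoter is only weakly active at 25°C, and you don't need its product anyway. Could the insertion itself be costly? Your carriers are healthy and fertile, and the offspring will have only one copy. I would expect any shortfall to be small.

Could inheritance be skewed? Nothing you describe suggests a drive element. With an autosomal site, sons and daughters should inherit it equally. Virgin mothers also rule out offspring from earlier matings.

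Will you see every carrier? Fluorescent eye markers are often scored in white-eyed stocks. Wild-type mothers will give these offspring red eyes, and that pigment can hide much of the glow. Still, your marker is bright. Common eye markers usually remain visible as a small spot in the eye, or in the ocelli on top of the head. This could slow the sorting, but it would not change how many carriers emerge.

How much scatter is likely? Segregation alone gives a standard deviation of about 17 carriers among 1,200 flies. Ordinary variation between bottles will probably matter more.

I would expect about 600 carriers, and I am fairly confident of that if the bottles yield as usual. Book the microscope on that basis. Look at the first few red-eyed offspring beside wild-type flies to learn the signal before sorting the rest.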